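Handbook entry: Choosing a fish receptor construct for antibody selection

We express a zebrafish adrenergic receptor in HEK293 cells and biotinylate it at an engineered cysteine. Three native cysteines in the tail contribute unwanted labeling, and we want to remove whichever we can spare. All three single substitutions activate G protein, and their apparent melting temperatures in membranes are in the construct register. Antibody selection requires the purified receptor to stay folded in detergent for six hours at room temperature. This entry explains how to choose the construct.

1. **Purify wild type and all three mutants at small scale, whatever the register says.** Use the selection detergent with matched ligand and cholesteryl hemisuccinate. Losing a palmitoylated cysteine can look harmless in membranes yet badly destabilize purified receptor, while a poor performer in membranes can purify well. A shortlist could therefore exclude your best construct.

2. **Rank the purified proteins.** Heat them at 40–42 °C, adjusting until wild type decays measurably, and move timed aliquots onto ice. Assay G protein activation with about 20 ng per reaction. Calculate A(t)/A(0), the background-subtracted activity divided by its starting value. A ramp of 1 °C per minute gives a second comparison. These results overrule the register.

3. **Map palmitate by tandem mass spectrometry.** Neither sequence position nor a lowered membrane melting temperature identifies the site. Digest wild type and mutants with trypsin, chymotrypsin or both, and search for an added 238.23 Da on cysteine. Skip reduction and alkylation, because reductants can cleave the thioester. Acylation is labile and often partial, so a missing signal is inconclusive.

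4. **Keep the acylated cysteine and replace another.** If you cannot compare purified variants, give a mapped site priority over a higher membrane melting temperature.

5. **Preserve the N-terminal glycans, which may also contribute stability.** Compare PNGase F-treated and mock-treated samples of both wild type and the acylation mutant to see the cost of each loss and of both together.

6. **Hold the chosen protein for six hours at room temperature and assay it again.** Brief heating does not establish that it will survive selection.

The evidence for reversed rankings comes from one receptor in one detergent system, and a mutation changes the side chain as well as removing palmitate. Step 2 tells you whether this fish receptor is affected.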